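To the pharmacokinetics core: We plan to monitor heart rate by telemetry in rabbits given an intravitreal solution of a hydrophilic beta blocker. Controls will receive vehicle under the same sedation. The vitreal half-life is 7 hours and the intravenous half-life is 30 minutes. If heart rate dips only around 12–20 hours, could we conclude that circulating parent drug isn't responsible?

Reply: Your inference dates the drug's arrival from the speed of its exit. Anything held up along the way arrives later than that calculation allows.

Drug leaving the vitreous probably can pass through a stage nearly as slow as vitreal elimination itself. A quickly cleared compound may then peak in plasma at 10–24 hours rather than 2, so you could be acquitting yours just when its concentration is highest.

Other labs' findings are mixed, and some drugs peak early, so measure the timing. Simulate direct transfer and slow transit, then bleed a satellite group frequently from the first hour through 24 hours, continuing to 42. Add a transit compartment and fit its rate to these samples, with the vitreal and intravenous rates fixed. Compare that curve with the heart rate trace before excluding the parent drug.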